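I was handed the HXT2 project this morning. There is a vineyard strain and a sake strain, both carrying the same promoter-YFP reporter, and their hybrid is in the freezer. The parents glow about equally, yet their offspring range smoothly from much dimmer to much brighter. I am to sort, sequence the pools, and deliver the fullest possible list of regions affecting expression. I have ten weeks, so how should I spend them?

Normally I would sporulate once and sort the extremes repeatedly, but that selects whole chromosome blocks, and a block holding one brightening and one dimming allele looks nearly neutral. These offspring tell me that each parent carries both kinds. Wherever they sit close together, I need crossovers between them.

So my weeks go to meioses first. I'll sporulate the hybrid, then mate the spores at random and resporulate, twice. I'll keep the numbers high and select nothing yet, since I could lose an allele through its neighbor.

Then I'll gather over a million haploids of one mating type and take 100,000 from each 5% tail of size-corrected YFP. Two re-sorts would be welcome, but they mostly amplify what is already visible, so they are expendable. I'll sequence the tails, smooth a signed G statistic across 40 kb, and set my cutoff using samples from before and after a fluorescence-blind sort.

I shouldn't promise a gain, because other groups have had mixed outcomes. I'll also map some first-generation spores and see whether the later population really gives more reproducible loci.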